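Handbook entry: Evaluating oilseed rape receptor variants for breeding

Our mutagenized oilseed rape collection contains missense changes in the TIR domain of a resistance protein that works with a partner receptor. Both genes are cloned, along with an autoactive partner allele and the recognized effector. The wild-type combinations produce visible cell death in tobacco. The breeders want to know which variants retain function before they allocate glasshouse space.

The usual test coexpresses each full-length variant with its activators, but it can pass defective receptors because the overexpressed pair may still kill cells. Extra triggers need not expose the defect.

1. Find a wild-type TIR fragment that reliably kills tobacco tissue alone. Without autoactivity, the fragment test cannot be used.

2. Build each change into both fragment and whole receptor, since they can disagree. The fragment must span the changed residue.

3. Express fragments alone beside wild-type fragment and GFP controls, because leaves vary. Score after roughly three days.

4. Test whole receptors with the autoactive partner, and separately with normal partner plus effector, to assess the complex.

5. Immunoblot both formats before collapse, because scarce protein also reduces death.

6. Flag normally accumulating variants that reproducibly lose activity in either format, since passing one test does not cancel failing the other.

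7. Include a neutral variant if available and verify disagreements in rape plants. Support for this approach is limited to Arabidopsis RPS4, and fragments may flag tolerated changes.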